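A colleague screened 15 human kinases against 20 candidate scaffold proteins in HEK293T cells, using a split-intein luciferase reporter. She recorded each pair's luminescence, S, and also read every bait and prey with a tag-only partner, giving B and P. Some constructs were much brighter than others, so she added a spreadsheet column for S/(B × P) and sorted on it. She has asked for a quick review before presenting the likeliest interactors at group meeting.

This ranking may put dim non-binders above well-expressed true partners. Her ratio assumes that background grows in proportion to B × P, but it can grow much more slowly. Division then overcorrects and may rank little better than raw luminescence.

She needs to measure that growth. I recommend a repeat run containing the candidates, tag-only controls, known binders and, above all, several dozen pairings unlikely to bind. These negatives should span the candidates' B × P values. Since her proteins share signaling pathways, she should bring in unrelated partners.

On the negatives alone, she should fit log S = α + β·log(B × P), using base ten. Including candidates could pull the line up toward real interactions. The new sorting column is log S − α − β·log(B × P), highest first, with the negatives' 95th percentile as a cutoff.

A few negatives withheld from the fit should score near zero at both dim and bright ends. If β proves close to one, her original order was reasonable, but her present spreadsheet does not establish that.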